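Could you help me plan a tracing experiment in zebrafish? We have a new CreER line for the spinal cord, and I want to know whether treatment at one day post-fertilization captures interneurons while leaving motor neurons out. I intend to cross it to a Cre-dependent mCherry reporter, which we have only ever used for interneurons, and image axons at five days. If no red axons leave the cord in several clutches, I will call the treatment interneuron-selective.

A red axon requires recombination, enough reporter expression in that cell type, and enough protein in the axon to see. Your claim concerns only the first step.

In the mouse olfactory bulb, one tTA-dependent tdTomato reporter labels accessory bulb neurons brightly yet barely shows the axons of tagged mitral cells. My own guess is that mitral cells silence the transgene. Your fish reporter may have no such weakness, but if it does, every clutch will mislead you in the same way.

First, cross the mCherry line to an established motor neuron Cre driver. Image at five days with your planned settings, and look for clearly labeled axons running into muscle. If you see them, their absence with your new driver is evidence of selectivity.

If they are faint, or you cannot run that control, repeat your experiment with another reporter known to fill motor axons. Keep the CreER line, drug concentration and treatment window identical.

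Set up the motor neuron cross now, and hold back "interneuron-selective" until you have seen it.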